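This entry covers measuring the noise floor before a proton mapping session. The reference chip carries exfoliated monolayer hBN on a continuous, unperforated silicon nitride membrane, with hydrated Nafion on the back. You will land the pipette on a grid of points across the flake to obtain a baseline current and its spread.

1. Use the whole grid. Wrinkles in monolayer hBN can carry proton current over nitride when they lead to a Nafion-backed hole, but this chip has no holes, so there is nothing to trace or mask.
2. Average the last 100 ms of each 500 ms dwell, because the current needs time to settle after landing.
3. Calculate the mean and standard deviation across all landings, since unbroken nitride separates every one from the Nafion. Enter these as the session's baseline and noise.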